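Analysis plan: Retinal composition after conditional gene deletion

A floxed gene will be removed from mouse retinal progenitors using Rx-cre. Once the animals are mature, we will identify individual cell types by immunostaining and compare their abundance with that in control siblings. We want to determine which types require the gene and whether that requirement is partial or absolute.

Sampling will follow the extent of recombination. This driver appears most complete nasally, and routine dorsoventral sectioning can cross patchy territory where undeleted cells make an essential gene seem optional. Because support for that pattern is slim, we will first verify it by staining wholemounts of known orientation for the targeted protein. Counts will come from these mounts or from nasotemporal sections. The completely deleted region, presumably nasal, will be analysed on its own against corresponding control tissue. Where a type normally expresses the protein in adults, its survivors will be tested for it before we call any requirement partial.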